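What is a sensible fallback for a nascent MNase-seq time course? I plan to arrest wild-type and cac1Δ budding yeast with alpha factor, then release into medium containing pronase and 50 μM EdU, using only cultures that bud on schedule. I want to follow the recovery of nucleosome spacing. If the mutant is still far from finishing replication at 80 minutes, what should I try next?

Best answer: Most people would suspect lingering alpha factor, but timely budding would show that the cells had escaped arrest.

Look instead at the label that every culture has to live with. A detection reagent can change a cell's behaviour, and needn't change all genotypes equally. Arabinose used to induce GFP in Pseudomonas can inexplicably keep more wild-type bacteria in host vacuoles, while secretion mutants stay there anyway, so matched treatment shrinks a real difference.

With EdU, the bias happens to run the other way, creating a difference. Unlabelled cac1Δ replicates roughly on time, so you could be describing a delay of your own making.

Your dose is fine for wild type but can activate the checkpoint and cripple S phase in cac1Δ. This is only qualitatively documented, and unexplained. Later sampling won't remove the stress, so switch both strains to density labelling. Make their DNA uniformly heavy with ¹³C₆,d₇-glucose and ¹⁵N-ammonium sulphate. Arrest for 90 minutes, hold for an hour in light medium with alpha factor, then release at 23°C without EdU. Sample from about 33 to 80 minutes, and isolate heavy-light MNase fragments on CsCl gradients.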